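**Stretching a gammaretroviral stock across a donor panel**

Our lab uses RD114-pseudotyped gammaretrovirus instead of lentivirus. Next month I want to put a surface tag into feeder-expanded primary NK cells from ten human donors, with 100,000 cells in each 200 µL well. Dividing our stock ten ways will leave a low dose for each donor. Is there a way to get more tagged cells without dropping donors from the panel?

The fraction of expanded NK cells transduced depends on the medium's viscosity as well as the dose, and that holds for RD114 gammaretrovirus too. Dropping donors would sacrifice replication while leaving that gain unused. With baboon-envelope lentivirus, moving to 3 centipoise gives around five- to eightfold more transduction without apparent toxicity, and your vector also benefits.

Look up the concentration of 56 kDa methylcellulose corresponding to 3 centipoise, and dilute a 3% stock to reach it in the complete well, cells and vector included. Incubate for 24 hours, wash in warm medium, and count live tagged cells on day nine.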